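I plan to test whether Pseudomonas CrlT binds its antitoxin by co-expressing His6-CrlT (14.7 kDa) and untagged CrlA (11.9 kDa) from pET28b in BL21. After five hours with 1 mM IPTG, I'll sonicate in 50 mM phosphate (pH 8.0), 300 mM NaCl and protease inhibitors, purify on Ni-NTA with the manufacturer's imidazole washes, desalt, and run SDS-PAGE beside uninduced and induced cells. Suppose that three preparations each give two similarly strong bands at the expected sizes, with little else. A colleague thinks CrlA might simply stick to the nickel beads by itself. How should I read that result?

Let's draw the two routes by which untagged CrlA could reach the eluate: it rides on His6-CrlT, or it binds the resin itself. Untagged proteins can bind nickel through clustered surface histidines, and overexpression helps weak binders show up, so your colleague's mechanism is possible.

Now we ask how strong that binding would need to be. CrlA would have to survive 300 mM NaCl and imidazole washes that clear nearly all the host proteins, then happen to elute in about the same amount as CrlT three times. Ordinary stickiness usually gives a faint or variable band. Similar staining at 14.7 and 11.9 kDa suggests roughly comparable molar amounts, which is what we expect from a toxin-antitoxin complex.

We should also ask whether the lower band could be clipped CrlT that kept its tag. That would require substantial, reproducible cleavage to a single product of just CrlA's size, despite protease inhibitors. It is much less likely than recovering the protein we co-expressed, and mass spectrometry of the band would confirm its identity if needed.

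So we read the result as good evidence that CrlT and CrlA form a stable complex. Running untagged CrlA alone over the resin is an easy way to answer your colleague, and we would expect it in the flow-through and washes. We just shouldn't infer an exact stoichiometry or affinity from the band intensities.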